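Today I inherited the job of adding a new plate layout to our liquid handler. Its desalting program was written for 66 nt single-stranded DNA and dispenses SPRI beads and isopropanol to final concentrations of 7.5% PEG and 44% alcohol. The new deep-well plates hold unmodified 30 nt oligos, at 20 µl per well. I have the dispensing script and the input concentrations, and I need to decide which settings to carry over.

Each well's yield comes from whatever has bound when the robot aspirates the supernatant, and shorter strands need much more isopropanol to bind. At 44%, a 66-mer binds almost completely, while over nine-tenths of a 30-mer would go to waste. Even half recovery at 30 nt takes about 53%.

I will program 54.5%, keeping PEG at 7.5%, with 94 µl of beads (20% PEG, 2.5 M NaCl) and 136 µl of isopropanol per well. I expect a little over half back, and will check a few wells against their inputs by fluorometry.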